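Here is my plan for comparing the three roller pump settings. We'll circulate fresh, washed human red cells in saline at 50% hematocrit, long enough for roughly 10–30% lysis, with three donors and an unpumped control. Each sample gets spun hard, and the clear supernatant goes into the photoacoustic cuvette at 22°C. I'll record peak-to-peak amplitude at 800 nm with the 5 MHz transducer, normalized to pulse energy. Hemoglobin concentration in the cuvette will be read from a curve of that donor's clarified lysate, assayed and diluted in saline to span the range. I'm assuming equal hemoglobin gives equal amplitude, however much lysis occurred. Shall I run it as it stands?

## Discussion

Photoacoustic amplitude depends on both optical absorption and the efficiency with which heat becomes pressure, so equal hemoglobin gives equal signal only if the surrounding liquid is comparable. At 50% hematocrit, 10–30% lysis should put roughly 30 to 75 g/L of hemoglobin into the supernatant. That is enough protein, along with released potassium and metabolites, to change thermal expansion and sound speed, and the response may be somewhat nonlinear.

The standards, however, are the same donor's cell contents diluted in saline. A standard with a given hemoglobin concentration therefore carries nearly the same accompanying solutes as a pumped sample at that concentration, and the curve absorbs the effect. Surviving cells could leak some extra potassium, but exchanging it for sodium at roughly constant total salt should barely alter the signal. Washing has removed plasma proteins as a separate variable.

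A change in the pigment could also imitate a change in concentration. Oxygenation matters little because 800 nm lies close to the isosbestic point of oxyhemoglobin and deoxyhemoglobin. Methemoglobin absorbs differently, but fresh cells in an ordinary pumping run should produce little. Intact cells and large fragments could add absorption or scattering, but the hard spin removes them, and remaining vesicles should hold only a small share of the hemoglobin. Conversely, free hemoglobin stays in solution during the spin, so little true release should go unseen. Absorption at 800 nm is weak, but these concentrations should put it well above the water background.

Temperature remains influential, since the signal from aqueous samples changes by several percent per degree. Measuring at 22°C handles this as long as samples warmed by the pump have equilibrated like the standards.

The assumption is very likely to hold within ordinary measurement error, because the calibration reproduces the changes that accompany lysis. The plan can be run as it stands.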